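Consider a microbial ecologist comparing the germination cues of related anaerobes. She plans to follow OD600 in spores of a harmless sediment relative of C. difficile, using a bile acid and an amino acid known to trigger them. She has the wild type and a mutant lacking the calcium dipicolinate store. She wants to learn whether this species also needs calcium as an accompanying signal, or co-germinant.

The central choice is to omit calcium without chelating it. In vitro, C. difficile 630∆erm spores germinate in taurocholate and glycine with no calcium added, and store-free mutants do so more slowly. Nevertheless, EGTA begins inhibiting both at 2–10 µM. An EGTA control would thus suggest a requirement that simple omission does not support.

Why should so little chelator matter? Calcium might be a cofactor for a step after sensing. Alternatively, trace calcium may signal together with glycine, and EGTA binds other metals too. The design does not depend on which explanation holds, since a chelated well cannot distinguish among them.

The block is not established for the sediment species, so the ecologist should measure it separately. She titrates EGTA and, if it inhibits, takes the lowest dose that largely prevents germination. She then compares untreated spores with those given EGTA, equimolar CaCl2, or both. This addresses whether a trace metal is needed at all. For her main comparison, she should use the mutant, which has no store to release onto its neighbors, in ordinary buffer designated "no added calcium."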